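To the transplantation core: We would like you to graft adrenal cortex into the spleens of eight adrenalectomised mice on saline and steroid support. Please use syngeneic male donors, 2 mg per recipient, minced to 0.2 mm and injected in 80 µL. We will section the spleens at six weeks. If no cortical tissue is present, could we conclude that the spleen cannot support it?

Thank you for the request. Your design would judge a site using material that has first been cut very small. Each fragment carries a rim of injured cells and severed vessels, and below some size it is nearly all rim. Failure then says little about where it was placed.

We know of this risk from mouse thyroid. In the spleen, 0.2 mm pieces can be lost entirely while 0.5–0.7 mm pieces persist. Cutting injury probably matters more than central hypoxia because perfusion resumes in around two days. Other groups' experience is mixed, and we can only suspect the same of adrenal cortex, but an empty spleen would not justify your conclusion.

For thyroid we recommend the largest pieces that go in safely, about 0.7 mm through a 20G needle. Its bore is roughly 0.6 mm, but the tissue compresses. For your tissue, we suggest arms at 0.2, 0.5 and 0.7 mm, with equal mass, a bleeding check and serial sections. Survival in any arm would show that the spleen can support the graft.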